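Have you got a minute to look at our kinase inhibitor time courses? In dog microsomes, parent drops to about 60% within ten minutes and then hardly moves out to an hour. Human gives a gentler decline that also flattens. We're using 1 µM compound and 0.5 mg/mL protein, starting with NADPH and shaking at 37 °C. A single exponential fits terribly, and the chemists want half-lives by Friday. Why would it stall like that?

My best bet is that your compound inactivates the P450 clearing it, as many kinase inhibitors do. But sticking to surfaces can also drop and level off, so run dog and human each without NADPH, since background loss can differ between preparations. If the drop needs NADPH, split an incubation at 30 minutes and test these causes, likeliest first.

1. For inactivation or product inhibition, add midazolam. Poor turnover against a vehicle incubation supports CYP3A inhibition. Repeating at 0.1 to 0.2 µM compound should lessen the plateau.
2. For NADPH exhaustion, add another 1 mM. If loss resumes, use a regenerating system.
3. For a protected or slowly cleared fraction, add fresh microsomes with NADPH. If nothing restarts, check solubility, coeluting peaks and whether the compound is racemic.

For Friday, sample at 0, 2, 4, 6, 10 and 15 minutes and fit only the log-linear portion, corrected for each species' own control. Without those controls, report only percent remaining and the plateau, with metabolic half-life undetermined.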